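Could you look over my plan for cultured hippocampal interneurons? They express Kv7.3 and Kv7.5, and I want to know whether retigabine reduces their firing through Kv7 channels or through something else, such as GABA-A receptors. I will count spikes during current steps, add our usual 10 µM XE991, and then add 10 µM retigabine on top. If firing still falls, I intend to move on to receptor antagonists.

First voltage-clamp a few interneurons to see how much Kv7 current survives your treatments. At a voltage relevant to firing, record it in vehicle (Iv), in XE991 once the decline has stopped (Ix), and in both drugs (Ir). Ix/Iv is the unblocked fraction, and (Ir − Ix)/(Iv − Ix) serves as a recovery score, with one meaning full rescue. Then count spikes under matching conditions.

Spike counts alone can mislead you, since even partial block can increase firing sharply. Cloned Kv7.3/Kv7.5 keeps about half its current in 10 µM XE991, and retigabine enhances that remainder until it exceeds the starting level, with no second target involved. The strength of this rescue probably reflects the weak sensitivity of Kv7.5 to XE991. Labs do not all get the same result, and your native channels need their own measurement.

If the current comes back, keep Kv7 as a candidate for the reduced firing. If it stays almost abolished while firing falls, go on to the receptor antagonists.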